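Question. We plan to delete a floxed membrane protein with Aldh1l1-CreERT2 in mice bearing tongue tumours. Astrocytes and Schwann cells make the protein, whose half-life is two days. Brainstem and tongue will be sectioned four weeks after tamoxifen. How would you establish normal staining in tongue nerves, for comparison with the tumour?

Model answer. Leftover protein in the brainstem is no concern after fourteen half-lives. More important, a tool known for its selectivity in one organ is being taken into another. Identity markers often belong also to cells that nobody originally examined. Primers thought exclusive to one diatom genus, for example, amplify a second genus in Arctic water and inflate the species count.

Here the additional cells are Schwann cells. Taking nerves from the induced mutants would set "normal" too low and make the tumour look comparatively rich in the protein.

Aldh1l1 is present in S100-positive Schwann cells of tumour-bearing tongue, and this driver can significantly reduce a floxed protein in tongue nerves. Take the baseline from tamoxifen-treated, tumour-bearing Cre-negative littermates. Check the driver's reach by co-staining tongue for Aldh1l1 and S100, then compare background-subtracted glial intensity between genotypes, using one average per mouse and expecting less in the mutants.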